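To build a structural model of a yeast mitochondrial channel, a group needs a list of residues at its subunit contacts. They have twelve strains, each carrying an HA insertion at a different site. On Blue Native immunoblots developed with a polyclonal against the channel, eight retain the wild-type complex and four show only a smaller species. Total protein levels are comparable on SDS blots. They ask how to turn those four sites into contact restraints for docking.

All four proposed contacts rest on a band's absence with a single antiserum.

**1. Why does that matter for docking?**

A false restraint forces the model toward a contact that may not exist. A polyclonal can display a subcomplex yet miss the same mutant's complete channel. The insertion might spoil major epitopes while adjacent subunits bury the rest, or the complex might be too scarce to see. SDS blots cannot exclude either explanation. How often this happens is unknown, so each site needs checking.

**2. What work should come before the modeling?**

The essentials are a second probe and an independent measure of function. Begin by verifying detergent solubility and mitochondrial membrane delivery, using fractionation and protease accessibility with a protected protein as the integrity control.

Next, divide each extract between two native blots, one for the polyclonal and one for anti-HA. Include the untagged parent, a null if viable, and a functional strain tagged at another site. Work out antibody dilutions on native material and examine short and long exposures.

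Because the tag antibody may overlook the complex too, search for wild-type conductance in planar bilayers, gathering at least 100 insertion events per mutant over at least three membranes. Crude fractions require a null control. Also test complementation, ideally at native expression. For conflicting results, a denaturing second dimension or mass spectrometry of gel slices is a sensible, though unvalidated, follow-up.

**3. Which sites can become restraints?**

Keep those where both antibodies detect only smaller forms and function shifts accordingly. Treat even these as tentative, since insertions can destabilize a complex from a distance. Drop sites with a specific full-size band on either blot, and do not weight restraints by band intensity. Leave active mutants without that band unassigned, because their complexes may be concealed, rare, or fragile in detergent, or a smaller form may conduct.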